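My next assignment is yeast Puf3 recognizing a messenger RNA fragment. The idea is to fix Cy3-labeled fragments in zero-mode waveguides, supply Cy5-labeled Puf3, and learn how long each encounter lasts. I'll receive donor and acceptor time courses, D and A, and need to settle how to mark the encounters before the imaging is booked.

I'll require donor dimming. With bacterial S15, acceptor-only drift can push FRET past the midpoint, and Puf3 might behave similarly.

For drifting traces, I'll remove donor blinks and bleaching and try one threshold each on A × (D − D0)², where D0 is the unquenched donor. That's workable for S15, though not proven more accurate than hand scoring. Here I'll check it against midpoint calls and a nonbinding RNA mutant. Matching calls mean I keep the midpoint. If midpoint encounters leave the donor unchanged, I'll go with the product.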